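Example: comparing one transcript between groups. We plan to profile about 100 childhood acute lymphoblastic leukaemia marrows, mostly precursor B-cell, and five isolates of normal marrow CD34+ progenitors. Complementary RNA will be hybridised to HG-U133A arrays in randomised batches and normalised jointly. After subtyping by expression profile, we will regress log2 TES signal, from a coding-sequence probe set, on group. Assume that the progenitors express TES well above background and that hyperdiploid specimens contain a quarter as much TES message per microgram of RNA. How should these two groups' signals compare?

Array signal roughly tracks transcript abundance, and log2 of one quarter is −2. Could the reference or probe set create the difference? Another reference population might express TES differently, but this comparison is with CD34+ progenitors, and the fourfold difference from them is given. The same coding-sequence probes measure both groups, so their affinity largely cancels, while randomised batches and joint normalisation limit technical bias. Because the progenitor signal is well above background, there is room to see a fall, although background may compress it somewhat.

The hyperdiploid specimens should therefore give roughly a quarter of the progenitor signal, with a group coefficient near −2 log2 units or slightly closer to zero.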